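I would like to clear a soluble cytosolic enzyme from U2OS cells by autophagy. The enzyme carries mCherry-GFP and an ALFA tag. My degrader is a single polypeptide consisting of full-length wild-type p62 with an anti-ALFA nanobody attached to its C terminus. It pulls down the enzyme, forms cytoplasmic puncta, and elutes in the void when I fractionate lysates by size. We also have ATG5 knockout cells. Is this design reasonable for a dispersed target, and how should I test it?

Yes, go ahead with a standard degradation assay. Dispersed targets become a concern when a degrader recruits p62 through a binder that breaks up its oligomers, as a UBA nanobody can do despite an intact PB1 domain. Capture may then depend on the cargo being dense enough to cluster receptors itself. Your nanobody binds the tag on the enzyme, and p62 is attached covalently. Nothing in the design binds p62 to disrupt it, so the void peak and puncta can be read in the usual way, as consistent with an assembled receptor.

1. Express the fusion from an inducible promoter in your reporter line. Include uninduced cells, the nanobody alone, and p62 fused to an irrelevant nanobody, at similar expression levels.
2. Image a time course, for example at 0, 8, 24 and 48 hours. Count red-only puncta per cell, since lysosomal acidity quenches GFP while mCherry remains fluorescent.
3. Blot for the full-length tagged enzyme at the same times and normalize to total protein. Include the insoluble fraction so that movement into aggregates is not scored as loss.
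4. Add bafilomycin A1 during a window in which the enzyme is being cleared, alongside a vehicle control. It should slow the loss of protein and reduce red-only puncta.
5. Repeat the assay in the ATG5 knockout cells, where clearance by this pathway should be strongly impaired.
6. Reproduce the comparison in independent cultures, treating each culture as one replicate.

Conclude that the design works if the targeted fusion produces both red-only puncta and enzyme loss beyond the controls, and if these depend on ATG5 and lysosomal function. If the effect is weak, begin with ordinary adjustments to expression level, linker length and timing. There is no reason here to cluster the enzyme artificially or to screen replacement nanobodies for their effect on p62 assembly.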